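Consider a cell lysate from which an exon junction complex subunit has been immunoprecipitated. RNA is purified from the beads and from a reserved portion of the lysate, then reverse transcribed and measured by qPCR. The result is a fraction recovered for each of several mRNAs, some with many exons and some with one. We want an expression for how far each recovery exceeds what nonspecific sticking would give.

Recovery is sticking plus binding: R = B + S. Enrichment is therefore E = R/B. Substituting an intronless reference for B assumes that its S is zero, yet eIF4A3 and Casc3 bind that class weakly. If the reference recovers kB, then even with equal sticking we obtain R/(kB) = E/k, a k-fold underestimate.

A matched control IP measures B directly. Hence, for the same amplicon, E = specific recovery / control recovery.

Findings vary between laboratories, and k may be near 1. Measure it, and confirm that depleting the subunit leaves any proposed negative unchanged.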